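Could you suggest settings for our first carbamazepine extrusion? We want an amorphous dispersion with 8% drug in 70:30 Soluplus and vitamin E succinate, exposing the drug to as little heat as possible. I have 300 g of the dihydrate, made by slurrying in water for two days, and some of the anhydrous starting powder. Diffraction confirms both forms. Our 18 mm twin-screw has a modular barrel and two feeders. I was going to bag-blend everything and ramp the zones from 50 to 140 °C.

Carbamazepine dihydrate can pass through a short-lived disordered state as it loses water at 40–80 °C, but it recrystallizes at about 85–90 °C. On your ramp, that opportunity would pass while the polymer was still too stiff to take up the drug. The essential change is to melt the carrier first, cool it, and add the dihydrate just ahead of strong mixing.

1. Run calorimetry on this batch. Look for an exotherm after dehydration, which suggests the disordered intermediate. Your diffraction pattern cannot establish that.

2. Put only Soluplus and vitamin E succinate into the main throat, and melt them at 140 °C through two kneading blocks.

3. Set the drug port, later zones and die near 60 °C. Probe the arriving melt, since it may be 5–10 °C hotter. Use rheology and torque to adjust the plasticizer for roughly 1,000–10,000 Pa·s. The released water will not usefully soften it.

4. Deliver the dihydrate from your second feeder, keeping it fully hydrated because anhydrous crystals act as seeds. Its rate is dry throughput × drug fraction / (1 − hydrate water fraction). At 6 g/min, that is 6 × 0.08 / (1 − 0.132) = 0.55 g/min, with 5.52 g/min of carrier.

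5. Fit a 90° kneading block directly after the port, then long-pitch conveying elements. Unmixed drug can recrystallize even in a cool melt. Start at 200 rpm, allowing about a minute from port to die.

6. Repeat with anhydrous powder at 0.48 g/min and otherwise identical settings. Examine both strands by polarized light microscopy, which catches crystals that diffraction and calorimetry miss. If any remain, mix earlier and harder or reduce loading before raising the temperature.

These settings are starting points from limited evidence, and you should expect crystals if you push toward a quarter drug by weight. Measure residual water, dissolution and storage stability separately.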